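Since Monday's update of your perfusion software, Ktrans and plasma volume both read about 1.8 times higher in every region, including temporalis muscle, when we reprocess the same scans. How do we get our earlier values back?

The likeliest cause is a changed haematocrit correction. Converting blood to plasma concentration divides by one minus haematocrit, a factor of 1.82 at 0.45, so losing that step inflates both parameters equally. I can't confirm what Monday's update changed, so compare one scan's old and new settings and input curves.

- If the correction is off or haematocrit is zero, restore your earlier setting and reprocess.
- If you previously supplied a plasma curve, check whether the old version corrected it twice, making the new values the right ones.
- If haematocrit handling matches, check input function scaling, blood T1 and dose.

Failing that, reinstall the previous version and send support both processing logs. Keep the whole study on one version, and save the old outputs before reprocessing.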